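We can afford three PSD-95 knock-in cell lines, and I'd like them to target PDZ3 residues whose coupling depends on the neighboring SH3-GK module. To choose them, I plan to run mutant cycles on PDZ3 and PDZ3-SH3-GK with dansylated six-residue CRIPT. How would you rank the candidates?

Most people would pick the three largest differences between constructs. That could spend your cell lines on effects peculiar to the probe. Short dansylated CRIPT gives largely opposite couplings in these proteins, but native extension weakens couplings, removes some strong ones and makes the maps more alike. Whether this reflects added residues or dye position is unresolved.

First repeat the same cycles in both constructs with CRIPT's last fifteen residues, and calculate the between-construct difference at each length. Although this won't identify the physiological map, choose your three from positions whose differences persist beyond error with both peptides.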